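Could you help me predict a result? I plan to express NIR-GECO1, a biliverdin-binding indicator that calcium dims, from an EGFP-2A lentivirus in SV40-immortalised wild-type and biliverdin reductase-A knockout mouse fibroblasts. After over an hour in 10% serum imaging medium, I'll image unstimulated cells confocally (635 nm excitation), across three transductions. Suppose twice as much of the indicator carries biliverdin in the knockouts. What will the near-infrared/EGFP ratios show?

Let's write down what goes into the ratio. Near-infrared signal is the amount of indicator, times the fraction carrying biliverdin, times the brightness of each loaded molecule at the prevailing calcium level. EGFP comes from the same transcript through the 2A peptide, so dividing by it largely removes differences in transduction and expression. Empty indicator is dark, and free biliverdin barely fluoresces. If we double the loaded fraction and hold the rest steady, we double the ratio.

Now we ask whether calcium could spoil that, since higher resting calcium in the knockouts would dim the sensor. Its dissociation constant is roughly 200 nM, and resting fibroblasts sit at roughly 50 to 100 nM. Even moving from the bottom to the top of that range would cost us only around 15% of the signal. To erase a doubling, we would need a sustained rise to several hundred nanomolar, and we have no reason to expect that from this knockout. Fresh serum can trigger calcium transients, but after more than an hour the acute response should have subsided, and occasional spikes will average out across cells.

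We should also consider whether EGFP remains a fair denominator, because the two proteins turn over independently once made. If biliverdin binding stabilises the indicator, the knockouts could accumulate somewhat more per unit of EGFP. That would nudge the ratio upward, but nothing here points to a large effect, and if your doubling refers to the amount of loaded protein, we have already counted it.

So we predict that the near-infrared/EGFP ratio will be about twice as high in the knockouts as in wild-type cells, using identical settings and subtracting the background measured in untransduced cells of each line. That increase would reflect greater biliverdin loading and would not imply lower resting calcium.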